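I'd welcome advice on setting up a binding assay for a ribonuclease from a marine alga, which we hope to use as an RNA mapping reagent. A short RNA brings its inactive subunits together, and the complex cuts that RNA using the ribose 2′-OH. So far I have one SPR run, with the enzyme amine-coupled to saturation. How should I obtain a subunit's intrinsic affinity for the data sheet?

Order a fully 2′-fluoro version of the RNA and confirm by HPLC that it survives your enzyme. Then titrate both RNAs over six progressively sparser surfaces, spanning roughly thirtyfold in coupling concentration. The data sheet needs the ordinary RNA's KD once further dilution stops lowering it. Check that the fluorinated RNA agrees regardless of loading, remembering that fluorination can alter binding.

Your saturated chip may let neighbours assemble and cut, so product loss passes for dissociation and affinity looks far poorer. Support comes from a single nuclease, so let these controls establish your own error.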